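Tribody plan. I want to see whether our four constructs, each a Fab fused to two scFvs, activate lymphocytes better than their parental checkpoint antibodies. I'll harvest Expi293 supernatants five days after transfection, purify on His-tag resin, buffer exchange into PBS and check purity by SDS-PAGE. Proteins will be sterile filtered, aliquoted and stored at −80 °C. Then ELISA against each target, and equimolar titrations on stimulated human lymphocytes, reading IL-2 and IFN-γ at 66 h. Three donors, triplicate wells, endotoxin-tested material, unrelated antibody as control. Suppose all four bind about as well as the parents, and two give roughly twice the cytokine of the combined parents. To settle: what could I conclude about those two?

Your cytokine assay responds to whatever makes the cultures accumulate more IL-2 and IFN-γ, so the useful question is whether two constructs with no real advantage could still double the signal.

Aggregation is one candidate, because scFvs can associate and SDS-PAGE misses noncovalent oligomers, while ELISA avidity can conceal some inactive protein. But breakdown or precipitation would usually reduce potency. To create your result, aggregates would need to stimulate cells or block much better than the monomer. These proteins have no Fc to cluster Fc receptors, and they target inhibitory checkpoints, where clustering is not an obvious route to activation. With clean gels, preserved binding and aliquots kept at −80 °C, I think this is an unlikely explanation. An analytical size-exclusion run on a thawed aliquot would document the monomer content.

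Contaminants from the one-step purification could also stimulate monocytes and raise IFN-γ indirectly. However, you have tested for endotoxin, and the other two tribodies share the same host, resin and handling. If process contaminants were responsible, you would expect increases across the preparations, or a pattern that changed between batches. A dose-dependent rise in both cytokines with the same two constructs across donors fits real activity better. If there were no advantage, their curves should simply track or fall below those of the combined parents.

You could reasonably conclude that those two tribodies activate stimulated human lymphocytes more strongly than their combined parental antibodies in this assay, giving about twice the cytokine at matched molar doses, and that they are the ones to take forward. Similar ELISA binding suggests that the gain comes from the format, although it doesn't distinguish simultaneous target engagement from geometry or loss of the Fc. Twice the cytokine also isn't necessarily twice the potency, so take that figure from the titration curves.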